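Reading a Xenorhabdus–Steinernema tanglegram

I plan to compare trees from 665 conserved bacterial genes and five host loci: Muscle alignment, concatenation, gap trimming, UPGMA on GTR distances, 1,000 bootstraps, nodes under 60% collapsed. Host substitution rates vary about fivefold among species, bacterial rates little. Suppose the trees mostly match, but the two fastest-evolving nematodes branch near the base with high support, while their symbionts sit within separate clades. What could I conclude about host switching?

The detail I would look at first is that the two misplaced nematodes are also the fastest evolving. UPGMA assumes a molecular clock, joining the most similar sequences first and placing every tip equally far from the root. A fast lineage is distant from everything, including its true sister, so it joins late and appears near the base. GTR distances correct for multiple substitutions, but leave rate differences among lineages intact.

Is fivefold enough? Suppose slow lineages accumulate one unit of change per unit time. A fast species that split from its slow sister one time unit ago is six units away from it, while a slow cousin that split two time units ago is only four away. UPGMA then joins the wrong pair. Your bacteria, with nearly uniform rates, largely escape this, so perfect cospeciation could produce exactly the mismatch you describe. High bootstrap support is no protection, because each resample repeats the same bias, and collapsing nodes below 60% will leave it in place.

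You might wonder whether the choice of maximum likelihood could similarly distort the comparison, but your pipeline doesn't use it to infer the trees. Likelihood with freely varying branch lengths is the appropriate check here, although poorly modelled long branches can still attract each other or the outgroup.

You therefore cannot infer host switching from these two conflicts, and the likeliest explanation is a UPGMA artefact in the host tree. The agreement elsewhere is consistent with shared history. Rebuild both trees by partitioned maximum likelihood or relaxed-clock Bayesian inference, root them with close outgroups, and examine the five host loci separately. Then test whether the host data reject a tree with those two nematodes placed where their symbionts predict. I expect them to move towards those positions, and would consider switching only if well-supported conflict remains.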